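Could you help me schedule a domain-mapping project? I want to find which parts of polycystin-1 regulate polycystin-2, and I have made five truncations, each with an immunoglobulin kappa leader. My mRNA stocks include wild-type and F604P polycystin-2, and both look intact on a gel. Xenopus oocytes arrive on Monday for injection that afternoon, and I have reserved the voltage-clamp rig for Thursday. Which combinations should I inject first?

Move your reservation to the following Monday. Wild-type polycystin-2 alone becomes measurable with about 90 ng of mRNA after seven days, whereas on days 3–5 that amount yields nothing detectable. Inject it alone, with full-length polycystin-1 and with each truncation. Keep water controls equally long to verify the signal, since this schedule rests on one group's experience.

Leave F604P in the freezer. Your full-length construct should boost wild-type current but reduce the mutant's inward current, so you could label a stimulatory region as inhibitory.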